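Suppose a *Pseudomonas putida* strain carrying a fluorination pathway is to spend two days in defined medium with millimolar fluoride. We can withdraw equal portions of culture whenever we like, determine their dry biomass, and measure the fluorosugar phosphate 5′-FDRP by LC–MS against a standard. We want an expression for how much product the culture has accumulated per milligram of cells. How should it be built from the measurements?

Start with a portion containing an amount T. Centrifuging separates an amount M in the medium, washing removes W, and P remains with the cells. Therefore T = M + W + P.

Extracting only the cells assumes that T ≈ P, on the reasoning that charged molecules stay inside. Here P is nearly zero and M dominates. Charge restricts diffusion only across intact membranes, and a day in 10 mM fluoride damages them without necessarily disturbing growth. Escape from injured cells likely supplies part of M, though intact cells may also export product. Neither route changes the sum.

Obtain each term as concentration × fraction volume ÷ recovery, using spiked samples to determine recovery. Otherwise, losses in handling the pellet would inflate the outside share, M/T. When P is too small to quantify, insert the quantification limit and report that share as a minimum.

For dry biomass X, the desired quantity is (M + W + P)/X. Evaluate it before fluoride and at intervals across both days, giving the supernatant assay the most care.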